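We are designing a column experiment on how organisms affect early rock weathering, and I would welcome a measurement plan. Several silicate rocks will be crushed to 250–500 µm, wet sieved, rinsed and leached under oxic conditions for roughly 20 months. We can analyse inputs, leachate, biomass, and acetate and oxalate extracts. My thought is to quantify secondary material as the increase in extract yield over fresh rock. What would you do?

That calculation would underestimate secondary material, quite possibly to below zero. Basalt, rhyolite, granite and schist prepared your way yield more when fresh than after such a run, with or without organisms, and glass-rich basalt drops most. You might suspect that grinding leaves fines, cracks and reactive faces that get used up. Another hunch is that existing glass, carbonate or older products wash out, age or get coated.

Here is how I would proceed.

1. Include replicated organism-free columns of each rock, leached just as long as the treatments, and spare columns for early sampling.
2. Extract triplicates with reagent blanks before leaching, after the first few months and at the end.
3. Keep the procedure constant. One option is to shake 1 g in 40 mL of 0.2 M ammonium acetate, pH 4.5, for 60 minutes, then the pellet in 40 mL of 0.2 M ammonium oxalate, pH 3.0, for 2 hours, both at room temperature. Spin each extract at 4700 rpm for 20 minutes and filter at 0.45 µm.
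4. Compare the dates. A fall tells you that fresh rock is no fixed baseline. A steady or rising yield does not clear it, since new products can cover a loss.
5. Where yields fall, my opening bet is treatment minus equally leached control. It gives you the organisms' relative effect, without an amount of secondary mineral.
6. Calculate minimum element release as cumulative leachate plus biomass uptake minus inputs. Keep this apart from the extracts, which are generally some ten times larger, so that a 10% baseline shift can rival the whole figure.
7. Inspect grain surfaces, or get other independent evidence, before claiming secondary phases. Even uncorrected extracts contain dissolved starting material.

Build the controls in now, report acetate-extractable and oxalate-extractable pools, and call any difference from fresh rock a net change in extractability.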